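Dear student,

Under a super-resolution microscope, a scarce membrane protein looks like a few stray dots. That patchiness probably drags down its correlation with a membrane marker, so a cell that merely makes more protein can seem to have moved it. A measure of one thing can quietly track how much signal there is. Now to your plan.

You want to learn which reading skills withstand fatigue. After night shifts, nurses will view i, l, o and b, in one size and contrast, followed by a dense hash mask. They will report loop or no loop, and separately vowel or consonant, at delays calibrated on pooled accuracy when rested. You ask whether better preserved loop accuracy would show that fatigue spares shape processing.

Your items may differ in signal strength along the very line that one task draws. Wherever that happens, strength can masquerade as the skill under study.

Visibility is your version of protein abundance, although it would act through guessing. The thin i and l may be the first to vanish as a nurse tires. Answering "no loop" on empty-looking trials would prop up that score, but couldn't help with vowels, since one thin letter is a vowel and one isn't. You might report spared shape processing when you had measured sensible guessing. This is only a suspicion, but your design can't exclude it.

Identical letters and masking don't put the tasks on equal terms. Begin with a present/absent pilot, half blanks, and compare d′ for each nurse and letter at intermediate delays. Adjust stroke width or contrast letter by letter until detection is similar, and use those settings for both judgements. Repeat the detection block after the shift, to see whether the match holds.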